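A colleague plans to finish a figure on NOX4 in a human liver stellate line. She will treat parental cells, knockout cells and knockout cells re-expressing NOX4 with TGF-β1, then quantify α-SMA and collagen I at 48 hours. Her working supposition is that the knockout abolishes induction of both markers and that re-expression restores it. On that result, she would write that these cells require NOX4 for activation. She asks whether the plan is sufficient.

The plan is sufficient. Trouble arises when a stellate NOX4 knockout still activates, because NOX1 can carry the response without any increase in its expression. That outcome calls for comparing absolute H₂O₂ between genotypes and transiently silencing NOX1 before claiming oxidase independence. Findings vary between laboratories, so she should check how her own cells behave, and her three-way comparison does that. With induction abolished by the knockout and restored by NOX4, no backup oxidase is masking anything. She should proceed and, on that result, report that her cells require NOX4.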